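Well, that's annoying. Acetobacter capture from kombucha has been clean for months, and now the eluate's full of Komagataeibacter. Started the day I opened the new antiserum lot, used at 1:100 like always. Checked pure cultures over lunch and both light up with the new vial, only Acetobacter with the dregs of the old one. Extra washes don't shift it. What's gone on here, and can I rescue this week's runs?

The new lot contains antibodies that cross-react with Komagataeibacter, as your pure cultures show. Antisera vary between animals and bleeds, and these close relatives probably share surface antigens, which is why washing doesn't help.

For the remaining runs, I'd try these in order:

- Adsorb the new serum with your Komagataeibacter. Mix 1 ml of a 1:10 dilution with roughly 10⁹ to 10¹⁰ washed cells for an hour at room temperature, spin, and repeat with fresh cells. Filter at 0.22 micrometres. Growing the cells with cellulase makes them much easier to disperse.
- Titrate from 1:100 to 1:1,600 against both species in parallel. Dilution alone may work if the cross-reaction is weak.
- If adsorption removes the Acetobacter signal too, send the supplier your comparison and request the old lot or a replacement.

Confirm whichever fix works by capturing from a known mixture, since weak staining can still be enough to pull cells down. Save the old dregs as your benchmark.

This week's runs are best repeated from retained input. If you only have live eluates, recapture with adsorbed serum may help, but carried-over antibody and beads will bring Komagataeibacter along, so plate them if you just need isolates. Extracted DNA can still yield Acetobacter sequences by mapping against both genomes, but don't compare those runs' abundances with earlier ones.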